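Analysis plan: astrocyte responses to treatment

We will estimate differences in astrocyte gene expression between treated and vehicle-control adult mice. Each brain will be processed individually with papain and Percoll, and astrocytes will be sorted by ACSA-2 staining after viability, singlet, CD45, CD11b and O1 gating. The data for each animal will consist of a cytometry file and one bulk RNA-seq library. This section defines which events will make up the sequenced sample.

The usual first choice is to accept everything above the fluorescence-minus-one control. That admits ACSA-2-intermediate events, which contribute neuronal and endothelial RNA despite the upstream gates. Low neuron survival offers no assurance, as RNA-bearing fragments can register as live.

We will instead separate high from intermediate events, guided by their distinct forward and side scatter, and sequence only the high population in both arms. We expect very little of either contaminant. Because supporting evidence is limited, pilot qPCR for Snap25 and Pecam1 will compare high-only, combined and unsorted material, and poor depletion will trigger tighter gating.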